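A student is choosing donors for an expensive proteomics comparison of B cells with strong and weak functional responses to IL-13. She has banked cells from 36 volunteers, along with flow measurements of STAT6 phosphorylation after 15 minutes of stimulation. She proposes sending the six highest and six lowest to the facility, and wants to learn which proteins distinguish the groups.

Early pSTAT6 can come partly from a truncated IL-13Rα1 isoform that suppresses later responses and varies between people.

**How could this spoil her comparison?** Her strong group could contain isoform-rich weak responders, blurring the protein differences.

**How should she choose instead?** She should culture purified B cells for 24 hours with and without 20 ng/mL IL-13, then rank on percent CD23-positive, treated minus untreated.

**Are her existing measurements still useful?** Yes, as a secondary readout. Donor evidence is sparse, and plotting them against CD23 induction checks for disagreement in her volunteers.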